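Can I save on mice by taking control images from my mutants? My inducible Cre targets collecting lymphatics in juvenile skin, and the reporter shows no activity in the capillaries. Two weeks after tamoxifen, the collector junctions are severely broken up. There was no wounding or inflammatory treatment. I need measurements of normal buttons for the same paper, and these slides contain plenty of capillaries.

Best answer: Use tamoxifen-treated control littermates. Your capillaries empty into damaged collectors, which can be enough to disrupt their buttons in two weeks, without recombination or any added challenge.

Identify capillaries by their blind ends, measure button length, spacing and orientation, and compare mutants with controls per mouse. The effect is documented only qualitatively, in young ear skin, so you need to measure its extent yourself.

If you later delete throughout the lymphatics, the same caution applies. Abnormal buttons alongside damaged collectors will not prove that capillaries themselves need the gene.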